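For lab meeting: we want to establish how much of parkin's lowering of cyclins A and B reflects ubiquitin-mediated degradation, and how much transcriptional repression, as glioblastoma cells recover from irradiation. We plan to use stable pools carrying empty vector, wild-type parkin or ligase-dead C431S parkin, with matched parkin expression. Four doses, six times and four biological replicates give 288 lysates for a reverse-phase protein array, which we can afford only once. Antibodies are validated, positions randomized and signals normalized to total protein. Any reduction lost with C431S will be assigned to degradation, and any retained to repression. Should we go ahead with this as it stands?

The array measures how much cyclin is present per unit of total protein, averaged over the cells in each lysate. That amount depends on synthesis, destruction and the fraction of cells at stages that express the cyclin.

Validated antibodies, randomized positions and normalization address the main measurement errors. Matched expression removes parkin dosage as an explanation, and pools limit clonal effects. C431S is also a suitable test of whether an effect needs ligase activity. The difficulty lies in equating that requirement with cyclin degradation.

Suppose parkin ubiquitinates an upstream regulator and thereby reduces cyclin transcription. The reduction would disappear with C431S and be scored as degradation, although cyclin turnover never changed. Conversely, a reduction retained by the mutant could reflect altered translation or destruction through another ligase, such as APC/C, and would be scored as repression.

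Cell-cycle distribution makes this ambiguity especially serious. Cyclins A and B are scarce in G1 and abundant in G2, and irradiation redistributes cells between those stages. If active parkin changes checkpoint arrest or recovery, it can produce the entire expected pattern without acting directly on either cyclin or its gene. More doses, times and replicates would estimate that pattern precisely, but would not separate its causes.

As it stands, the plan runs a substantial risk of spending the only array on a misassigned mechanism, so it should not go ahead yet. A smaller experiment should come first, using all three pools at one dose and a few informative times, to measure nascent cyclin transcripts and cyclin turnover by pulse-chase. The comparisons should be matched for cell-cycle phase, with brief proteasome inhibition to test any accelerated loss. Those rates can support the division between repression and degradation, after which the array can map the ligase dependence of the effect across dose and time.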